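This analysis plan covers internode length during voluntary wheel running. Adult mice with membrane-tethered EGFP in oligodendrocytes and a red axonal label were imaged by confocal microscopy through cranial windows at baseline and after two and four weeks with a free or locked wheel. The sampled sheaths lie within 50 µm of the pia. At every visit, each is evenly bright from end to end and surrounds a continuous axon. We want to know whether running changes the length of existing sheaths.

Lengths will be measured directly from the confocal stacks. Confocal measurement becomes doubtful after axon loss, when a sheath can turn into bright pieces joined by membrane so dim that two-photon excitation is needed to look for it. These sheaths retain their axons and are uniformly bright and superficial, so confocal imaging suits them.

1. We will code the files so that the person tracing does not know which animals could run, and confirm the spatial calibration for each session.

2. From the baseline stacks, we will select sheaths that run roughly parallel to the pia and have both ends inside the imaged volume. This orientation limits foreshortening in projections.

3. Each sheath will be traced from tip to tip on a projection of about eight slices. Where another process crosses it or an end lies close to a neighboring sheath, we will consult individual slices. All baseline traces will be saved.

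4. We will align those traces to the two-week and four-week stacks using nearby cell bodies and other stable landmarks, confirm that each sheath is on the same axon, and mark its current ends.

5. Relative length will be calculated as 100 × current length / baseline length. Values above 100 indicate extension, and values below 100 indicate shortening. We will also report the change in micrometers.

6. A second reader will independently retrace a random subset, so that small changes can be judged against ordinary tracing variation.

7. We will average the changes within each mouse and compare the free-wheel and locked-wheel groups, treating the animal as the experimental unit. The four-week difference and its confidence interval will be the primary result, with the two-week values describing the time course.

No additional imaging is required. The conclusions will apply to existing superficial sheaths on intact axons.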